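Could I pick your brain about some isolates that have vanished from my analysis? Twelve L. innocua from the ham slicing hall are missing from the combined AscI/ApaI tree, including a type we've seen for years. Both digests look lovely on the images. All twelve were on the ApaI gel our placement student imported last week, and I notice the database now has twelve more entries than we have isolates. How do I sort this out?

Most likely the import created twelve new entries instead of linking the ApaI lanes to the existing ones. Each isolate would then have one record with AscI and another with ApaI, and a combined analysis that needs both would leave it out.

Sort the entries by creation date and compare the newest twelve with the originals. Look for slightly different keys, such as a trailing space, a lost leading zero or an automatically assigned number.

If that's it, back up the database, open the ApaI gel and relink each lane to its original entry, checking against the loading sheet. Delete the duplicates only once they hold no data. Then reselect the isolates and recalculate the tree, since a saved comparison may keep the old selection. You shouldn't need to rerun any gels.

If they're still missing, check that the lanes were imported under the same ApaI fingerprint type as your other gels, and that they've been normalised and had bands assigned. If relinking proves awkward, remove that gel from the database and reimport the original image using the existing keys.

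Your long-standing type should then reappear in its usual cluster, which is a handy check on the lane assignments. For future imports, have the student pick existing entries from the list and check the entry count before and after.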